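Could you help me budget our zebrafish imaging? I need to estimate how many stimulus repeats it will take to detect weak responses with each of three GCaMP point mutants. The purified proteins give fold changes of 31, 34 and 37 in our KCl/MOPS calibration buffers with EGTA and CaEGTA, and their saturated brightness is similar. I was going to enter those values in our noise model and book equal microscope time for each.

Hold the booking until you have remeasured with magnesium, which cells contain and your buffers lack. At millimolar levels it can lift calcium-free fluorescence severalfold without moving the maximum, and point mutants can differ sharply. Your three could need very different amounts of averaging.

First, titrate each with calcium in 1 mM free Mg²⁺, allowing for chelation. Next, give your model the new saturated/calcium-free ratios, affinities and Hill coefficients. Finally, pilot all three in fish before fixing repeat numbers, since the evidence covers few variants and gains depend on cell type.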